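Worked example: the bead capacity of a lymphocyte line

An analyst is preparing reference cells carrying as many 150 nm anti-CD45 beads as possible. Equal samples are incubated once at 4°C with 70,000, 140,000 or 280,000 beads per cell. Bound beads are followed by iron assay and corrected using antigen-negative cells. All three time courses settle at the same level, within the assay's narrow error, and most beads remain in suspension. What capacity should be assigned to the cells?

A plateau set by the supply of usable beads rises with dose. Such plateaus can occur with most beads still free, perhaps because few bind well, and they call for repeated incubations with fresh beads until loading stops increasing. Here, however, quadrupling the dose leaves the final level unchanged. It also quadruples any reactive minority, so bead supply is not the limit. The ordinary analysis therefore applies. Fit b(t) = A(1 − exp(−kt)) with a shared A and a separate k for each dose, and assign A as the capacity.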